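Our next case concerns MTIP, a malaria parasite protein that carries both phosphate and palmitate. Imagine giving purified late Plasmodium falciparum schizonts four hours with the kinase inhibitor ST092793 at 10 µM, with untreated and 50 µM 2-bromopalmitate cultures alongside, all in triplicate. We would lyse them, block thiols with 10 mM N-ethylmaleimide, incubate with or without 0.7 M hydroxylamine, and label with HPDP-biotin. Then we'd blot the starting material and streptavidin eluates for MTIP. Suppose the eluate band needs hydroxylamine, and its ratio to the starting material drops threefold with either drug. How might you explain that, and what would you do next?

We would conclude that MTIP is S-acylated and that both drugs reduce the modified fraction, suggesting that kinase activity promotes or maintains its palmitoylation.

Hydroxylamine cleaves thioesters, so a band that depends on it marks cysteines that carried an acyl group, and 2-bromopalmitate supplies the expected reduction for comparison. Might we simply have less MTIP after treatment? That would weaken the starting band and the eluate together, leaving their ratio unchanged. Any loss caused by hydroxylamine is also shared by treated and untreated samples. Neither explains a threefold fall in the ratio.

We do not yet know whether the relevant phosphate is on MTIP itself or on another protein, such as its palmitoyltransferase. Next we would check whether ST092793 lowers MTIP phosphorylation, using Phos-tag gels or mass spectrometry, and repeat the biotin exchange with alanine and phosphomimetic substitutions at the affected sites. If the alanine variant is poorly palmitoylated and the phosphomimetic resists the inhibitor, we would have good evidence that MTIP's own phosphorylation controls its palmitoylation.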